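On a quick reading, I would have taken a duplication with no short-read support to have no recognisable junction. Apparently most such junctions are quite distinctive. Long reads find them, but error-free short reads seldom cross them, probably because those stretches are hard to sequence.

What I take from this is that the number of reads depends on how well a sequence survives the method, as well as on how much of it there was. Now to the job on my desk.

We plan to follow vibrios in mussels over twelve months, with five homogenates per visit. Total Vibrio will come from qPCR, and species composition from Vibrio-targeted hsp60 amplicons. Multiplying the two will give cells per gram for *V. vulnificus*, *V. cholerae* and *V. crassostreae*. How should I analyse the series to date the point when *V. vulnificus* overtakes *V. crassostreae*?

That crossing point compares read counts from different sequences as though they were equally recoverable. If they aren't, the curves are displaced before I fit anything. *V. crassostreae* could be my elusive junction, well represented in the sample and scarce in the data, and multiplying by a total would carry the error along.

The direction comes from what is known of hsp60. *V. vulnificus* and *V. cholerae* run high, with about one cell in ten giving nearly one read in four, possibly because of primer affinity and a copy on each chromosome. I therefore suspect that I would date the takeover too early, or report one that never happens.

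To find out for our strains and workflow, I'll schedule even and uneven mixtures of counted cells ahead of the first extraction batch. The even one gives efficiencies, as read share over cell share. I'll divide by those and renormalise before multiplying by the qPCR totals, then use the errors remaining in the uneven mixtures to put a range on the date.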